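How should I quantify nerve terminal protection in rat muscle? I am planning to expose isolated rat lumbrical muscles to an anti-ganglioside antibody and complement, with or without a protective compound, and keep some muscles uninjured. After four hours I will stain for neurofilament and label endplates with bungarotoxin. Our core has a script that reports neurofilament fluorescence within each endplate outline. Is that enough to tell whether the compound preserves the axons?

Your script's numbers come from whatever stained neurofilament lies inside the outline, whether or not it forms connected branches. Injury may clear that material or leave it in pieces. Stained pieces are common at six hours in diaphragms of anti-GM1-treated mice with neuron-only complex gangliosides, where signal software can miss protection. Whether rat lumbricals behave similarly is something to check.

Stain and image injured and uninjured muscles together, without saturation. Pick endplates by bungarotoxin, and use preset criteria to label terminals blind as normal, fragmented or absent. Then run the script on those very terminals. If uninjured ones often appear fragmented, repair the preparation or criteria first. The comparison reveals whether the script overlooks damage, though it cannot identify the cause.

If the script clearly separates both fragmented and absent terminals from normal ones, use it. If many fragmented terminals get normal readings, score by eye, blind to treatment. Accept only distinct, continuous branches as normal, reject fragments however bright, and compare the percentage normal with rats as your replicates.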